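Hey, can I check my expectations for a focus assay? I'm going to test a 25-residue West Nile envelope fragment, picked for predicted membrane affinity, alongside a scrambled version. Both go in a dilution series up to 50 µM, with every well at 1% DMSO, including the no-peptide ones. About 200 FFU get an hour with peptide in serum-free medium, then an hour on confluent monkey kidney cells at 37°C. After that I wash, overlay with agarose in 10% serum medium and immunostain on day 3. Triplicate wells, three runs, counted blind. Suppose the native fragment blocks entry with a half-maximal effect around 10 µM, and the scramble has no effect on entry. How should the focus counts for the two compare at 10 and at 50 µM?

The first question is whether peptide could run out. Assuming a 0.2 mL inoculum, 10 µM supplies 2 nmol, or about 10^15 molecules. Even at a thousand particles per infectious unit, 200 FFU carries only about 4 × 10^7 envelope proteins, so virus cannot deplete it. Cell membranes may take up some, but the hour of preincubation comes first, and there is no serum to compete. Peptide remains present throughout adsorption, and after washing, each focus records one successful initial infection.

The competing explanation for fewer foci is cell damage, since a membrane-seeking peptide could injure the monolayer and scrambling may remove that property. To mimic half-maximal inhibition, however, it would have to remove or disable about half the susceptible cells. Exposure lasts one hour, followed by a wash and three days in serum, and predicted membrane affinity alone does not imply lysis. Damage on that scale is unlikely at 10 µM. It is more conceivable at 50 µM, where a peptide-only viability well would reveal it. An hour in 1% DMSO is well tolerated, and matching it across wells cancels any small solvent effect.

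The native fragment should therefore give about 100 foci at 10 µM, against about 200 for the scramble. At 50 µM, a simple curve with a Hill slope of one leaves one sixth of the infectivity, or roughly 30 to 35 foci, while the scramble stays near 200. That is about a twofold and a sixfold difference, with fewer foci at the top dose if the curve is steeper.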